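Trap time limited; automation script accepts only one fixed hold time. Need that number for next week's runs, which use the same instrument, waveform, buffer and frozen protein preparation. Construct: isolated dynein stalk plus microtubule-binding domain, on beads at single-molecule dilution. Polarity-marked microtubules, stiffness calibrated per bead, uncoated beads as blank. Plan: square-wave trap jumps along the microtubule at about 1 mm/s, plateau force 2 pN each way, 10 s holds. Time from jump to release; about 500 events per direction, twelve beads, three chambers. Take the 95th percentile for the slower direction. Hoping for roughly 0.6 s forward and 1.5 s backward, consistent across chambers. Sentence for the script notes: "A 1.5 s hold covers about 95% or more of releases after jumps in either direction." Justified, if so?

The measured quantity is the interval between a trap jump and the bead's return to the trap centre. The note claims only that 1.5 s covers about 95% or more of these releases, so the errors that matter are those that would make next week's waits longer than the measured ones.

The jump is fast enough to raise a question about drag. For an illustrative 1 µm bead, movement at 1 mm/s corresponds to about 9 pN. However, a tethered bead does not follow the trap at that speed, and a jump of around 100 nm lasts only 0.1 ms, with settling expected within about a millisecond. Any attachments that break during that interval could go unrecorded, but they are the shortest events. Omitting them raises the measured 95th percentile and makes the hold conservative.

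Unresolved rebinding, an occasional second molecule or nonspecific sticking would lengthen the apparent waits. Dilution and blanks limit the last two, and all three would recur with the same preparation, so they belong in a practical timing estimate. Polarity marking and per-bead calibration take care of direction and force.

Long events could be cut off by the observation window, but 10 s is more than six times the proposed hold. A bead still attached at 1.5 s is seen to be attached, and its exact release time does not affect the percentile. Taking the percentile directly also avoids assuming exponential kinetics. Shorter holds leave less time to rebind between jumps, which may reduce the yield per jump, but any strengthening of attachments with age would favour longer waits in the 10 s trial.

With 500 events, the standard error on 95% coverage is the square root of 0.95 × 0.05/500, or about one percentage point. Differences among beads would widen this somewhat, but agreement across three chambers would support the wording "about 95%". The instrument, waveform, buffer and protein stock are unchanged next week, and a hold that covers the slower direction also covers the faster one.

If the 95th percentiles come out near 0.6 s and 1.5 s consistently across chambers, the sentence is justified as written, and the hold can be set to 1.5 s.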